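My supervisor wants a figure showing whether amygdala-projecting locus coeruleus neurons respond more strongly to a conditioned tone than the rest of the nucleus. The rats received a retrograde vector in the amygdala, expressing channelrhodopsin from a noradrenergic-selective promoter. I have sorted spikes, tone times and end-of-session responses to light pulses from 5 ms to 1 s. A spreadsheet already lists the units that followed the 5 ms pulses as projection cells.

Before comparing tone responses, I need to rebuild the groups. Retrograde expression is often weak, and small photocurrents make these cells fire late and irregularly. The spreadsheet may thus put a third to a half of the light-excited units in the comparison group, shrinking my sample and blurring any difference. Slow responders are probably directly driven, since activating noradrenergic cells appears to inhibit the untransduced cells around them.

For each unit, I will pair the count during every 1 s pulse with the count in the previous second. Consistent increases (paired permutation, p < 0.01) with matching waveforms get a tag regardless of latency. Unchanged or inhibited units at demonstrably illuminated sites become the comparison group. I will call that group untagged, because it may contain projection cells the vector missed. Then I can compare baseline-subtracted tone responses, accounting for animal.

Support for this rule is thin and not uniform across labs. I will check our dopamine β-hydroxylase staining and opsin-free controls, and request collision tests if the conclusion hangs on a few cells.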